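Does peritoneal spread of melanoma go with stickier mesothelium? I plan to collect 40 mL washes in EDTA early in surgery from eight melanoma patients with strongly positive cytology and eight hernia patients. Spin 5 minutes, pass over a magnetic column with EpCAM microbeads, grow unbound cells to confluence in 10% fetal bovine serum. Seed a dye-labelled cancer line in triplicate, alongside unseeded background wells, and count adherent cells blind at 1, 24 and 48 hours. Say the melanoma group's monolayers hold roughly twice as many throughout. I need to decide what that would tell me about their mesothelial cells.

I first need to know what will grow in these monolayers. EpCAM beads remove epithelial tumour cells, but melanoma is not epithelial and generally lacks EpCAM. Its cells will therefore pass through the column with the mesothelial cells.

Would enough come through to matter? With strongly positive cytology, I expect a substantial starting burden, and melanoma cells often attach and grow in 10% serum. They could occupy much of the culture by confluence, while the hernia cultures would contain none. The labelled line could then stick to melanoma cells, their matrix or gaps in a disrupted sheet, plausibly enough to double the count from the first hour. Unseeded wells would not reveal this, because the contaminating cells carry no dye.

So I couldn't conclude that these patients' mesothelial cells are stickier. The comparison is most likely between mixed melanoma and mesothelial cultures and largely mesothelial ones. I'd deplete with a melanoma surface marker such as CSPG4 (MCSP), then check the final monolayers for SOX10 or Melan-A alongside cytokeratin and calretinin. Adding melanoma cells to hernia cultures would show how much contamination alone contributes. Only a difference that persists in verified, tumour-free monolayers would point to the mesothelium itself.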